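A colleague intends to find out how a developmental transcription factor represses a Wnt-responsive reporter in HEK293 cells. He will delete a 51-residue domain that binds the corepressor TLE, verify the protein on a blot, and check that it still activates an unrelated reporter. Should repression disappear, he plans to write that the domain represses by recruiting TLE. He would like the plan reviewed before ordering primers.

A quick conclusion here could misidentify both the repressing region and the corepressor. Taking out about 50 residues can destroy an activity that belongs to the intact segment alongside, while the protein remains expressed and competent at something else. The evidence for this comes from one activity of E1A, assayed with reporters in one cell line. Nothing in the proposed controls would reveal the same behavior in this factor.

The large deletion is worth keeping, since continued repression would show that the domain is dispensable in this assay. A loss calls for three additions.

The first is an unbroken series of deletions, 10 to 25 residues each, compared with wild type and empty vector. It must extend through both flanks as well as the domain, or it will miss the very alternative at issue. In any tightly folded portion, surface substitutions are preferable because even short deletions may wreck the structure.

The second is a set of truncations from each terminus, including fragments with none of the domain. These need tags, as the antibody's epitope may be gone. He should allow for weaker activity and confirm specificity, since fragments sometimes act in cells where the parent does not.

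The third is a scrambled or unrelated replacement of identical length for each short deletion that loses activity, above all between domains. If function returns, the stretch probably provides distance. If it stays absent with normal expression and localization, the sequence probably matters. Both reporters need testing, because they may give different answers.

A specifically repressing fragment without the domain would show that the domain is not essential. If only a flanking deletion loses repression and that fragment contains the flank, he should place the activity there, without claiming to have explained the large mutant. If all such fragments fail, the matter is unresolved, and support must come from internal deletions followed by replacements.

He should order the expanded primer set and withhold the TLE sentence until the mapping is finished.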